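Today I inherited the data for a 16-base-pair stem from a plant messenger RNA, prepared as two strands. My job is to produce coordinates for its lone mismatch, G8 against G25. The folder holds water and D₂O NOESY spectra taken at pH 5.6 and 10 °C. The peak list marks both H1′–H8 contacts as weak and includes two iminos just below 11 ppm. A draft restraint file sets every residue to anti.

I should remove those two anti restraints before running anything. They rest on the sixth-power distance dependence, which makes a syn H1′–H8 peak about tenfold stronger. But a G–G pair can keep switching which partner is syn, and slow to intermediate switching can flatten that very peak. I could get this peak list with one base syn at all times.

My starting picture will therefore be a Hoogsteen pair with two orientations. In each, the anti base donates its imino to O6 and its amino proton to N7 of the syn base. The other imino is exposed, though it could easily be visible in this chilly, acidic sample. I cannot count bonds by counting peaks, or infer an open pair from upfield shifts.

First I will check H8 and NOESY linewidths and search for additional flanking iminos. Anything broadened stays out of the distance table. I also need to inspect the neighbors. Symmetric ones would mean both guanines feed each mismatch imino peak, whereas asymmetric ones might tilt the populations.

The decisive purchase is a strand carrying N1-methylguanosine at position 25. With imino donation blocked, it should settle into the syn role. I could use 8-bromoguanosine as a fallback. In an aromatic carbon–proton correlation, I want its C8 about 4 ppm downfield of the anti stem guanines, backed by an H1′–H8 NOE nearly as strong as cytosine H5–H6. I will not worry if C1′ stays put.

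Could I be manufacturing the answer? The precedent is limited to a few short duplexes, so I must compare imino spectra. Losing only the syn peak would reassure me, while changes throughout would make the analogue suspect.

If it passes, I will calculate the orientations independently, permitting trans α and γ and a C3′-endo sugar for the syn nucleotide. I will not force the C1′ atoms together as in a purine–pyrimidine Hoogsteen pair.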